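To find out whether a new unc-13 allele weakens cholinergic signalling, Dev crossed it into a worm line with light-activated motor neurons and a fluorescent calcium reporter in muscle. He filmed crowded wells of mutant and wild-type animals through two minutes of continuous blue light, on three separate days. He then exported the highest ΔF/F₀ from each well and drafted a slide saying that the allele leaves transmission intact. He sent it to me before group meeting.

Comparing maxima is routine, but it cannot clear this allele. Even severe priming defects can give normal peaks, probably through increased muscle excitability, and show up as earlier fatigue. Dev should return to the full recordings, remove the blue-light offset and scale each well's ΔF to its own maximum. He should then plot mutant minus wild type, looking for negative values beyond roughly 20–25 seconds, and compare late averages, starting with 90–120 seconds. That summary score is untested, so he should settle the window using known controls and verify it on new plates.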